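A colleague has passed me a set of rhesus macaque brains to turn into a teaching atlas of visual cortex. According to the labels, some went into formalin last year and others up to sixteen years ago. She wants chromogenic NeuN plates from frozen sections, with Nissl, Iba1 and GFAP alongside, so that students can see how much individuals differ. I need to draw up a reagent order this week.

My instinct is to buy the best-known NeuN antibody, but what I need is one that works after sixteen years in formalin. In human cortex, rabbit monoclonal Abcam ab177487 is usable at a year yet can show hardly any neurons from five onward. Mouse monoclonal ab104224 can hold up for twenty. Being monoclonal evidently guarantees nothing.

That knowledge is thin, varies by lab and may not transfer to macaques, so I will run both antibodies on adjacent sections from the earliest and latest jars. All sections will get 20 minutes of hot citrate retrieval at pH 6.0, the appropriate secondary and equal development. I will start ab104224 at 1:5,000 for 18 hours at room temperature and keep whichever antibody labels neurons across the layers at both extremes. Where a section looks empty, cresyl violet will tell me whether neurons remain.

The captions need care too. Longer fixation could make NeuN, Iba1 and Nissl paler and GFAP darker, which students would read as individual variation. I will pair similarly stored animals and print the fixation time under every plate.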